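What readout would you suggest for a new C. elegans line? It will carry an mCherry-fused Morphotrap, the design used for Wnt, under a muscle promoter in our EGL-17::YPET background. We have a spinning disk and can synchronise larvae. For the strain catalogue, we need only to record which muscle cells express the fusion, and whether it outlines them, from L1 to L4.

This pairs a binder with a protein other than the one it was proven on, and such pairings can fail silently, making the protein's spread look unnecessary. Yours probably will fail to capture, since muscle Morphotrap collects no visible EGL-17::YPET, for unknown reasons. Anyone seeking depletion should use muscle EGL-15(5A), confirm capture and ligand loss, and expect only about half the myoblasts to move off target.

That failure misleads only when the answer depends on ligand being caught. Your catalogue entry concerns the location of the fusion, which glows red whether it is occupied or empty. Simply mount larvae at each stage, take mCherry z-stacks along the body, and record the expressing cells and their outlines. You need no capture assay or receptor line for that.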